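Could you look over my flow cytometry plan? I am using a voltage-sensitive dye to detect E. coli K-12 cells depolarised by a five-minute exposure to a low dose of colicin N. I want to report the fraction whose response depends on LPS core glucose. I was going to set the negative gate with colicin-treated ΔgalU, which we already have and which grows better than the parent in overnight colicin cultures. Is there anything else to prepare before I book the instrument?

Get ΔwaaG and ΔwaaF first. GalU only supplies precursor, and its deletion can leave nearly normal colicin-induced potassium efflux, probably through residual receptor. Those cells may depolarise too, so your gate could hide real responders. The transferase deletions block core assembly directly. Overnight growth cannot validate any of these controls, and efflux behaviour needs confirming with your dye. Run each strain with and without colicin at your exact dose and timing, on three independent cultures. Use as a negative control only a strain whose fluorescence stays unchanged. If ΔgalU shifts, examine its LPS before ruling glucose out.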